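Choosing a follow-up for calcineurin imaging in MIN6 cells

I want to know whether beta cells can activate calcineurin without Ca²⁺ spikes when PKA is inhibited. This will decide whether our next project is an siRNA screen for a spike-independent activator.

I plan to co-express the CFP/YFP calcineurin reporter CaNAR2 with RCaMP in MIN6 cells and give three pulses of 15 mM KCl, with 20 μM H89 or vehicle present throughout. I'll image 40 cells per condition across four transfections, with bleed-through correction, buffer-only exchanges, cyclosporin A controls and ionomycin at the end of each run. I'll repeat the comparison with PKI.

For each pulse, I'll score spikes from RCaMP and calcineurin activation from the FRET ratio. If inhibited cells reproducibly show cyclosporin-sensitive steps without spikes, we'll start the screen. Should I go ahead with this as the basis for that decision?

KCl stimulates these cells by opening voltage-gated Ca²⁺ channels, so a calcineurin step timed to a pulse already suggests Ca²⁺ entry. Your decision would rest on RCaMP's silence meaning that no spike occurred.

The two reporters need not have the same threshold. RCaMP variants can have fairly low affinity, and they report the momentary signal across the cytosol. Calcineurin can respond to modest rises or to Ca²⁺ near channel mouths, and CaNAR2 accumulates that response until it is rephosphorylated. A small spike could therefore leave a clear FRET step and no scorable RCaMP event.

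I would expect PKA inhibition to widen that gap. PKA supports L-type channel activity, so inhibited cells may have smaller spikes. It also opposes calcineurin on NFAT, from which the reporter's substrate is taken, so the same phosphatase activity may give a larger step. Together, these effects could produce exactly your screening criterion through ordinary Ca²⁺ and calmodulin signaling.

Your controls deal well with other explanations. Bleed-through correction covers spectral contamination, buffer exchanges cover perfusion artifacts, and PKI addresses H89's off-target effects. But PKI would share both effects above, and cyclosporin would block the steps however calcineurin was activated. Ionomycin shows that RCaMP detects a huge rise, which says little about a small one. Four transfections would simply reproduce the detection gap.

I am fairly confident that this design could launch a screen for an activator that doesn't exist, so I would hold the decision until you have made two additions in PKI-treated cells. First, repeat the pulses with a high-affinity indicator such as Fura-2, examining the continuous traces for small rises. Second, give KCl during a brief switch to Ca²⁺-free buffer with EGTA, then again after restoring Ca²⁺ to show that the reporter can still respond. If spikes appear or the steps require external Ca²⁺, conventional activation is the likely explanation. Start the screen only if the steps persist without Ca²⁺ entry and with a flat Fura-2 trace.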